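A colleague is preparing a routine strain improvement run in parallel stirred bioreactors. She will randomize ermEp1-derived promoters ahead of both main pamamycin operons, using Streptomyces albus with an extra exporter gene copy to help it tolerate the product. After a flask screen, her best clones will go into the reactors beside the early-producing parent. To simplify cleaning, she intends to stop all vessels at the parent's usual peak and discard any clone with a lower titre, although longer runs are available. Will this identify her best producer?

She should follow production through one full time course in the reactors before setting a stop time or discarding anything. With these replacements, product can appear roughly half a day late and go on accumulating for days after the parent peaks. Her schedule could therefore reject a good producer halfway through its run. The pattern comes from a few selected, coarsely sampled clones in SGG medium, so she needs to measure the size and direction of any shift in her vessels.

1. She can keep the joint randomization and select on product. Screening about a hundred clones at 90 h is workable, though most may make nothing. She should score the congeners she needs, since two strong promoters can enrich heavy ones while reducing the total.

2. She should include the native cluster and single promoter replacements as controls, because the full change in congeners can depend on replacing both.

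3. She should run the parent and two or three selected clones in triplicate from matched inocula. Each congener and biomass should be measured every 12 h from inoculation to 96 h, with an additional draw at about 18 h. This step matters most, because it separates low production from late production.

4. She should give each onset as the window between the last sample without product and the first with it.

5. If curves are displaced or rankings change, the first thing to try is stopping each strain at its own best time, extending any vessel where titre is still increasing.

6. If she needs to explain a delay, she should measure RNA from both operons around onset. Late transcription is only one possibility, alongside altered translation, precursor supply, or a screen that favors late starters.

She should keep all shortlisted clones until the curves are in, and adopt the parent's stop time only if the time courses match.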